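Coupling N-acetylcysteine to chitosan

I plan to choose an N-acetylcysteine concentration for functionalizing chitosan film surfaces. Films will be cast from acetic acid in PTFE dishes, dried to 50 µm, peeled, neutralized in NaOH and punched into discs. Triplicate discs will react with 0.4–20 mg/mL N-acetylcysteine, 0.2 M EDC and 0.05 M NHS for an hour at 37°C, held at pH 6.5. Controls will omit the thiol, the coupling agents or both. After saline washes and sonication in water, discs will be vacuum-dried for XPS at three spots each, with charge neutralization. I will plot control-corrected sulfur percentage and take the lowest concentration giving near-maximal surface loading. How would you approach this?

Following the sulfur from solution to surface tells us what this experiment measures. We want EDC and NHS to activate the carboxyl group of N-acetylcysteine, which then forms an amide with chitosan. At pH 6.5, a useful fraction of the amines is unprotonated, and neutralized films should survive an hour. Adsorbed reagent could mimic coupling, but saline washing, sonication and the control without coupling agents address that.

The XPS measurement also looks reasonable. Chitosan has no sulfur of its own, and a free-standing 50 µm film gives no substrate signal. Any fluorine transferred from the PTFE would be obvious and would not overlap sulfur 2p. Charging is handled, and sampling roughly the outer ten nanometres suits a question about surfaces.

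Now let's look at the reagent ratio. Your range is roughly 2.5 to 120 mM N-acetylcysteine against 200 mM EDC, so the coupling agent is in excess throughout, by about eightyfold at the bottom and under twofold at the top. The thiol is unprotected, and it can add to EDC to form an isothiourea or attack an activated carboxyl to form a thioester. Molecules altered this way can still be anchored to chitosan, survive washing and contribute sulfur. None of the controls subtracts them, because they form only in the complete mixture. We would therefore have a fair measure of total bound sulfur, but the share representing intact N-acetylcysteine could change across the series. Sulfur peak fitting is unlikely to separate these forms cleanly.

I would run the series with one addition: measure free thiols with Ellman's reagent on parallel, freshly washed discs, and confirm that the concentration chosen by XPS also gives substantial, near-maximal thiol content. I am fairly confident that XPS will rank total loading, and that some thiol capping will occur, but less sure that it will change your choice.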